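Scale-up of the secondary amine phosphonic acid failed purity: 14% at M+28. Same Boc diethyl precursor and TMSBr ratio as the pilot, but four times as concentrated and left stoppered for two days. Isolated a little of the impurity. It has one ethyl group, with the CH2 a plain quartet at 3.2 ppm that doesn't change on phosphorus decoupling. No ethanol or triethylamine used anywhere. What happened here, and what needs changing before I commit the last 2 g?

You have almost certainly ethylated the nitrogen. A CH2 quartet at 3.2 ppm without phosphorus coupling fits an N-ethyl ammonium group, whereas a residual ester would be near 4.0 ppm and coupled.

The ethyl came from your precursor. TMSBr releases two equivalents of ethyl bromide and also removes Boc, exposing the amine, which may not stay protonated even without base. Fourfold concentration speeds up that bimolecular alkylation, and the stopper kept the ethyl bromide, which boils at 38 °C, in contact with it for two days. More TMSBr or time won't reverse it.

I would make these changes:

1. Include dry 3-mercaptopropyl silica and triethylamine (3 to 4 equivalents each) to trap the ethyl bromide. The base presumably helps the thiol react, but alone it could worsen alkylation.

2. Return to the pilot concentration, using dry acetonitrile and diluting further if the slurry won't stir. Add about 8 equivalents of TMSBr at 0 °C.

3. Run at room temperature under nitrogen, vented to a scrubber. The silica consumes some TMSBr, so top up if cleavage stalls.

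4. Follow quenched aliquots by phosphorus NMR and LC-MS, and stop when the esters and Boc are gone. Use your isolated impurity as a reference, since the monoester has exactly the same mass.

5. Filter and strip the volatiles before adding methanol or water or neutralizing. Wash the silica with aqueous methanol to recover product. Desalt by ion exchange before the final NMR, because triethylammonium mimics N-ethyl.

These amounts are starting points, so try this on 100 mg at the intended concentration and duration. If it is clean, run the remainder in two portions.

If ethylation persists, increase the thiol and shorten the reaction. Alternatively, remove Boc separately with 4 M HCl in dioxane for 1 to 2 hours and treat the thoroughly dried salt with about 6 equivalents of TMSBr, still checking for ethylation. If the molecule tolerates hot acid, you can instead reflux the precursor in 6 M HCl for 12 to 24 hours or until complete. That removes both protecting groups with the amine fully protonated.

The failed batch may be recoverable too. Try recrystallizing the zwitterion, or treat the mixture with Boc anhydride in aqueous base. Only the secondary amine forms the carbamate, which makes separation from the tertiary amine much easier.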